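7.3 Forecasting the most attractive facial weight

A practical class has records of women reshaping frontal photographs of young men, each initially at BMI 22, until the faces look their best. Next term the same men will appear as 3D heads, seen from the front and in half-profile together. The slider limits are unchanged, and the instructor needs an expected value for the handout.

Reusing the old value will probably underestimate the answer, because preferred weight depends on presentation even when the men are identical. Use records from the new format if any exist, since changing raters or the faces behind the transform matters little. Failing that, calculate expected 3D setting = photographic setting + about 1.4 BMI units. Any slimming from 22 may then vanish. This offset is provisional and known only for young white men's faces. Check it by having students adjust both formats in randomized blocks and averaging their paired differences.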